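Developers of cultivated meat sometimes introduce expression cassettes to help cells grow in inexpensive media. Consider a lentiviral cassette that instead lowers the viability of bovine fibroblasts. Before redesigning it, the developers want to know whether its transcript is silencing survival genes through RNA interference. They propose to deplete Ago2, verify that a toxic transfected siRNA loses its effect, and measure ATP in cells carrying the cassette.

Include a toxic seed-acting shRNA, expressed from a lentivirus like the cassette, and judge the experiment by that control. In human colon cancer cells, Ago2 loss relieves the toxicity of transfected siRNAs and leaves that of expressed shRNAs in place. Laboratories vary in what they find, so regard the mismatch as possible in bovine cells and let this control check for it. An siRNA alone could give false assurance that the pathway is off.

Transduce Ago2-depleted and control cells with the cassette, empty vector, seed-acting shRNA or scrambled shRNA. Verify depletion by western blot, select and reseed all groups together, and measure ATP about five days later. Express the cassette relative to empty vector, and the hairpin relative to scrambled, within each background.

Protection from the cassette points toward RNAi. Lack of protection points away from it only when the same depletion protects against the hairpin. Where both remain toxic, keep the transcript's RNA sequence on the list of features to change in the redesign.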